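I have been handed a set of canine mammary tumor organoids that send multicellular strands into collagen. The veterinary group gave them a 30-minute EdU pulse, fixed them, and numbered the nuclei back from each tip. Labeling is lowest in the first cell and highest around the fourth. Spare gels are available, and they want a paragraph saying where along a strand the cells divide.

I can only place DNA synthesis from these images. Strand cells swap positions, and they can replicate at the rear, move forward during G2, and divide in front. The least labeled rank could therefore divide most.

I will stain the spare gels for EdU, cyclin B1, phospho-histone H3 (pH3), and Ki-67, scoring cytoplasmic cyclin B1 without pH3 as G2. Two-color FUCCI would not help me, since it merges S with G2.

For each rank, I need G2/S and M/Ki-67. Both should be flat if cells stay put and phase durations are uniform, so a rise toward the tip suggests drift. My estimate of relative divisions per cell will come from the raw pH3 fraction.

I will also fix immediately after pulses of 15 to 120 minutes. With drift, older, EdU-negative G2 cells should lie ahead of younger, labeled ones.

Evidence for this behavior is mixed, and dog organoids may differ. Before writing the paragraph, I will film strands and count divisions per cell-hour at each rank.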